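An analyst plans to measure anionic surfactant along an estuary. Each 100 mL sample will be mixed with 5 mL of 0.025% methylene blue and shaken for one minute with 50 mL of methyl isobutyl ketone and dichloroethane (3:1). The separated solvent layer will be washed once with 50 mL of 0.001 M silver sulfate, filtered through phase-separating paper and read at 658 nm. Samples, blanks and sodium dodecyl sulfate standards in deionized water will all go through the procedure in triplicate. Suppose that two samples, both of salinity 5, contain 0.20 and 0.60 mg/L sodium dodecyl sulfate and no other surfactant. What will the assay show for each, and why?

If your results were wrong despite good blanks and standards, I would look first at chloride, which deionized water lacks and which carries methylene blue into the solvent. Each sample contains roughly 8 mmol of chloride, against only 0.1 mmol of silver in the wash. However, the silver meets only the separated solvent. Chloride extracted with the dye cannot exceed the roughly 0.004 mmol of dye added, so silver is in about 25-fold excess or more. You would need to carry over more than a millilitre of sample to exhaust it, which a clean separation avoids. The chloride precipitates, and its dye returns to the water because sulfate extracts poorly.

Could the wash also strip real signal? Silver does not precipitate dodecyl sulfate at these micromolar levels, and the hydrophobic dye–surfactant pair strongly favours the solvent. Any small loss would also occur in your standards and be absorbed into the calibration.

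You should therefore read close to 0.20 and 0.60 mg/L, with about a threefold difference in blank-corrected absorbance. The dye is in ample excess over the surfactant, and the silver wash removes the chloride contribution that would otherwise inflate both results.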